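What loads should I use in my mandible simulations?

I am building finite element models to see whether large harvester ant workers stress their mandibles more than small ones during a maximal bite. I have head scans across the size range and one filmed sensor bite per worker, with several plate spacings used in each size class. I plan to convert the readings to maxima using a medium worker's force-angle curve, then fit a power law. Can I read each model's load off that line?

Check the conversion first, because any size bias there passes straight into your stresses. The angle of peak force can itself vary with size. Small workers gaping widely may be almost at their best, while large ones at narrower angles fall well short. Your medium curve could then inflate the small workers' loads and understate the large workers' loads.

Convert readings to tip forces, allowing for bite direction and leverage. For each size class, rotate the scanned mandible to model how fibre length, pennation and leverage set force, borrowing muscle properties from a close relative. Fit the angle of optimal fibre length to that class's bites by nonlinear least squares. Regress those angles on mass, and use a common value only if justified.

Divide each curve by its maximum to get f, calculate peak force as tip force divided by f at the filmed angle, and refit your power law. Apply those loads with each mandible posed at its own peak angle.

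Evidence for the shift comes from one species and assumes full muscle activation, so check that your trend survives dropping thinly sampled classes.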